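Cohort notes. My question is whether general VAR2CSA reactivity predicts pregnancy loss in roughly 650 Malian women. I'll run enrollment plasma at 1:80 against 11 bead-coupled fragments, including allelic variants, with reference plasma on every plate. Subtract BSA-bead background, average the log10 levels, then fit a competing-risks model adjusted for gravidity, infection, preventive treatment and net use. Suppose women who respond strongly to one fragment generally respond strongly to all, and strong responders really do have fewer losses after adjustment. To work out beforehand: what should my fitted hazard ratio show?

Let's start with what our score measures. Averaging log10 levels gives us the log of the geometric mean across fragments. Since women who respond strongly to one generally respond strongly to all, the average captures that shared reactivity and reduces fragment-specific noise. Allelic variants give some domains extra weight, but with responses this correlated, that should barely change the ranking.

Could the assay flatten the scale? At 1:80, strong responders may saturate, while background subtraction can leave weak responders at zero or below, so we need a consistent floor before taking logs. Either could distort the slope, but erasing the association would require most women to be squeezed against one limit. That is unlikely in a cohort spanning different gravidities and exposures.

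We should also consider timing. Women enrolled later have less opportunity for an observed loss and may have had longer to make antibodies. Using gestational age as the time scale, with delayed entry and live birth as the competing event, handles that. It would take a strong link between enrollment timing and antibody level to overturn the real association we have assumed.

So we should expect an adjusted hazard ratio below 1 for pregnancy loss, expressed per tenfold increase in geometric mean reactivity. Its size isn't fixed by these assumptions, and with perhaps a few dozen losses, as a rough guess, the interval could still include 1. We would read it as general VAR2CSA reactivity predicting lower risk, without singling out any fragment as protective.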